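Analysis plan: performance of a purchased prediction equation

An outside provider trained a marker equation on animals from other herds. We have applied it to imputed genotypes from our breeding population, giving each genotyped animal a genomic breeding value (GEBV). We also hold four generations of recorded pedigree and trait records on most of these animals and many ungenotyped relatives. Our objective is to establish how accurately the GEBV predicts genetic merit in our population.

We will fit GEBV and phenotype by bivariate pedigree REML, taking their genetic correlation as accuracy. Both residual variances will be estimated, plus the residual covariance, because animals have both observations. Although theoretically one, GEBV heritability can fall to about 0.4 with imputation and pedigree errors. Fixing the GEBV residual at zero should multiply accuracy by roughly the square root of that heritability, while omitting a positive residual covariance should inflate it. These expectations are theoretical, so a constrained fit will test sensitivity. We will report accuracy and GEBV heritability with standard errors.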